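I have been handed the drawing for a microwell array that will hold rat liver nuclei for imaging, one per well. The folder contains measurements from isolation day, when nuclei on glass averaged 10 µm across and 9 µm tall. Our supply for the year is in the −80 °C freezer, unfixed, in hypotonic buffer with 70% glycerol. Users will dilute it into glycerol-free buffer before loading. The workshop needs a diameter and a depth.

My first thought was to add clearance to the numbers in the folder. But those describe fresh nuclei, and nobody will be loading fresh ones. Can I count on the size coming back once the glycerol is diluted? No, shrinkage from this storage can persist, and oversized wells could admit a second nucleus.

For a draft, I get 10 × 0.74 = 7.4 µm across and 9 × 0.67 ≈ 6 µm tall. Clearance goes on afterwards.

I shouldn't order from that alone, because the factors are provisional and may differ for rat liver. I'll divide the next isolation, freeze half our usual way, and size at least 20 nuclei from each half in loading buffer on the well material. Width will be the mean of the long and short axes. Sticking down flattens them, so height needs its own calibrated stack. I'll look again after our normal bench delay in case they recover.

The workshop will get dimensions based on the thawed distribution, with several diameters if the spread is wide.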